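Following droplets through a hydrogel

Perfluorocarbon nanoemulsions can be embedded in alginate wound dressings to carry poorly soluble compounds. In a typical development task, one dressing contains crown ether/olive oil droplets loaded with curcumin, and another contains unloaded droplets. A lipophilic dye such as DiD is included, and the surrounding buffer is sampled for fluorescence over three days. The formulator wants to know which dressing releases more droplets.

Fluorescence can rank release only when the brightness of each kind of droplet is known. Choosing a dye far from the drug's absorption band does not guarantee equal brightness, because both are concentrated in the same thin oily layer. Curcumin lowers DiD's signal while leaving DiR, only two carbons longer, essentially unchanged. With DiD, expect the medicated dressing to appear to release less than it does. Start with DiR, but verify it, since the evidence is narrow and the cause unresolved.

Begin by making a loaded and an unloaded emulsion for each candidate dye. Keep cosolvent, processing and oil identical, as more oil alone makes DiD brighter. Resuspend each emulsion and read triplicate wells undiluted and at 1:2, 1:4, 1:8 and 1:16 in water, without changing the gain. Use 644/665 nm for DiD, 750/780 nm for DiR or 549/565 nm for DiI.

Next comes the decisive calculation, R = (loaded − blank)/(unloaded − blank), made at every dilution. Select a dye for which R differs from 1 by no more than independent batches vary. If none does, convert each dressing's readings with its own emulsion's standard curve. A dimmed emulsion can still dilute linearly, because water separates droplets without emptying them.

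Then test warmth separately. Hold aliquots at 37 °C for 72 hours, read them alongside refrigerated aliquots, and calculate percent loss as 100 × (1 − warmed/refrigerated). DiD and DiR both fade, although replacing olive oil with medium-chain triglyceride lessens DiR's loss. DiI tolerates warming, but its compatibility with curcumin is unestablished.

Finally, compare top-layer droplet size and fluorine NMR signal before and after resuspension to detect settling. Perfluorooctyl bromide and perfluorodecalin emulsions can settle fully within about three weeks. Repeat the paired brightness measurement after any change of oil, drug or carrier.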